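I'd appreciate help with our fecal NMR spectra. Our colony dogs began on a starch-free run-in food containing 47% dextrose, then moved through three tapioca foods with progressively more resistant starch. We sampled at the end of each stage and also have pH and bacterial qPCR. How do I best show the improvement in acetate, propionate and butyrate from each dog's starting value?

Your run-in food is almost half dextrose, enough to risk diarrhea, probably osmotic. Recovery alone could then lower pH, raise those acids and shift bacteria. Not every lab sees this, so first compare stool scores and fecal moisture across stages. If run-in stools were normal, keep your baseline. If there was diarrhea, report it and compare only the tolerated tapioca stages, per gram of dry feces, noting that dose is confounded with time. Little difference may remain, since quadrupling a low resistant starch level can leave total acids and bacteria nearly unchanged.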